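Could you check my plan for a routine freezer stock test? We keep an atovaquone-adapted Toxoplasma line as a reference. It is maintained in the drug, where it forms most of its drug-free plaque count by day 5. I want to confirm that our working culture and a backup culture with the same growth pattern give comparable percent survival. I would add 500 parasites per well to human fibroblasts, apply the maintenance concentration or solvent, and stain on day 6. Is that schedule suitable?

The detail that matters is that your line already makes most of its plaques in drug by day 5. Atovaquone assays need extending when treated wells are still empty at days 5–7. That happens with an RH-derived TgMSH1 mutant and its parent, whose different survival shows at about day 12. Both of your cultures plaque promptly, so you will have something to count on the normal schedule, and waiting would only risk plaques merging.

Set up replicate drug and solvent wells for each culture on the same batch of confluent fibroblasts. Allow 4–5 hours for invasion, then replace the medium with your maintenance concentration of atovaquone or matched solvent. Leave the plates undisturbed until day 6, fix with 100% methanol and stain with crystal violet.

Calculate survival as 100 × plaques in drug / plaques in solvent, using each culture's own control. Compare the gap between cultures with the spread among replicates, against whatever agreement you normally require of a backup.

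Go ahead and fix everything on day 6.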